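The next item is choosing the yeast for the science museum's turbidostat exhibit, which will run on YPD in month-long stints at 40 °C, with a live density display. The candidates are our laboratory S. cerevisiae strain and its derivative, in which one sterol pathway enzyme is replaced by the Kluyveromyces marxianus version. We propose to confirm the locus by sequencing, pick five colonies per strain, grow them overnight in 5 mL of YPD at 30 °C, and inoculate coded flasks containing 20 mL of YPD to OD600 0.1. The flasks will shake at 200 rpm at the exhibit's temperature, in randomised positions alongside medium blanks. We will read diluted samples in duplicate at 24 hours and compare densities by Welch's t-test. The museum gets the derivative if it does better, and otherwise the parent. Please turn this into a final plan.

A sterol change could plausibly help at 40 °C, which is near the upper limit for laboratory S. cerevisiae, so the comparison is worth making. Uneven incubator heating is covered by randomised positions, darkening medium by the blanks, and detector saturation by dilution. Evaporation should affect both strains alike, and five colonies each ought to reveal a difference large enough to matter to a museum.

But if the derivative really is the better turbidostat strain, would it be denser at 24 hours? The exhibit needs cells that keep dividing in fresh medium for weeks. Our flasks allow only about six or seven doublings, and the first few will draw on membranes and proteins made at 30 °C. Heat injury can build over generations, so a parent that eventually stalls could still reach a respectable density, with its dead cells scattering light too. A slower strain could also catch up once the faster one exhausts its glucose. We cannot say how likely either is, but both would produce a tie and send the parent by default. We might even pick a winner when neither strain can keep growing.

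Earlier readings would expose catching up, but would miss a delayed arrest. A month in the turbidostat would settle both, though several days of repeated dilution should tell us most of that far more cheaply.

We will keep the sequencing, precultures and coded, randomised flasks, and replace the single endpoint with five days of serial passage at 40 °C, diluting into prewarmed YPD as needed to stay below about OD600 1. From densities and dilution factors we will calculate each flask's doublings per hour over the final two days, then apply Welch's test. The museum gets the derivative if it is faster, and otherwise the parent, provided the chosen strain is still dividing steadily. If both stall, the exhibit needs a lower temperature.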